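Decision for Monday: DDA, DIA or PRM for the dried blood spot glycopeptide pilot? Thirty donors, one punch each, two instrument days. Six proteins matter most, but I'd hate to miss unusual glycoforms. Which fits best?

I'd choose DDA, with an inclusion list for your six proteins and other precursors allowed when no target is present. It gives the most interpretable spectra for unexpected glycoforms, and MS1 quantification is adequate for a pilot.

1. Digest and HILIC-enrich the punches beforehand, pooling a little of each for QC. Enrichment matters because hemoglobin dominates the digest.
2. Spend about four hours on the pool, confirming that all six proteins are visible and building the inclusion list.
3. Run donors in random order at 60 minutes injection to injection, with a pool every six samples. That totals about 40 hours, leaving eight for blanks and repeats.
4. On an Orbitrap, start with 120,000 MS1 and 30,000 MS2 resolution, stepped HCD at 20/30/40 and a three-second cycle. Begin fragment scans at m/z 120 to capture oxonium ions.
5. Search a broad glycan list, quantify with match between runs, and inspect unusual assignments manually.

PRM is better if your targets are barely detectable in the pool, but it only measures the glycoforms you list. DIA is better if you already have a good glycopeptide library and completeness across donors matters most, although related glycoforms share fragments and can be confused. Check that unusual glycoforms actually reached that library, since FragPipe 22.0's default glyco-N-DIA workflow exports only glycans with UniMod identifiers.

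With only one punch each, rehearse the preparation on spare spots and freeze half of every digest for PRM follow-up.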